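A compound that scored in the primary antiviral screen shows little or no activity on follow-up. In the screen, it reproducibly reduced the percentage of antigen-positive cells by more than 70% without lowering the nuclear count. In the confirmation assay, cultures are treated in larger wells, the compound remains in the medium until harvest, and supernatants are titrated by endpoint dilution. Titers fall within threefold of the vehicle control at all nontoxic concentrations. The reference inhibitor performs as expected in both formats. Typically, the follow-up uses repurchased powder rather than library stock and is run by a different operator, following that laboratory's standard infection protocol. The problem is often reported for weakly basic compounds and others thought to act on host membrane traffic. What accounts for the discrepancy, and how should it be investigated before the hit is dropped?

The likeliest explanation is that the compound blocks entry and the confirmation protocol adds it too late. Screens usually dispense compound before virus, whereas standard infections often adsorb virus for an hour and add compound afterward. A reference inhibitor acting on replication would work in both. A high inoculum or late harvest compounds the problem, because treated cultures can catch up once controls plateau.

Next, consider medium pH, since weak bases lose potency as dense cultures acidify, and serum binding. The powder may also differ from the library sample, whose activity could come from an impurity. Finally, the compound might reduce antigen staining without reducing infectious yield.

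Compare the two written protocols, then have one operator test both materials side by side, either from an hour before infection onward or only after adsorption. Match cells, serum and multiplicity, buffer to pH 7.4, and aim for 20 to 30% infected cells. Wash off the inoculum, and read antigen and titer from the same wells after one cycle. Include bafilomycin A1 if the virus is pH dependent, and use plaque assays or extra replicates, since threefold is near endpoint dilution noise.

Activity only with pretreatment supports an entry block. Activity only in library stock calls for LC-MS of both samples. Drop the hit if verified material fails to lower yield under screening conditions, and check survivors in a relevant primary cell model.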